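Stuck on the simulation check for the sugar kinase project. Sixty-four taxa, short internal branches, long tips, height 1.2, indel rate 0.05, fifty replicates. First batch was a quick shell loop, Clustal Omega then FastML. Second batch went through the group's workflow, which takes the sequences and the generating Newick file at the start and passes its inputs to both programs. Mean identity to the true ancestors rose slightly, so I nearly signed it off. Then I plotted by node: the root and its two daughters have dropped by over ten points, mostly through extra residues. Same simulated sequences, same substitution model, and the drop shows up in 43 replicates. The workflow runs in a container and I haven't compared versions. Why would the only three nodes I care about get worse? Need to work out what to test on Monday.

My best bet is that the workflow passes the generating Newick to Clustal Omega as its guide tree, whereas your shell loop let Clustal build its own. On divergent, indel-rich, star-like trees like yours, giving Clustal the true tree can worsen reconstructions near the root, while small gains across the other sixty nodes lift the mean. The reason is uncertain. One possibility is that the last profile merges now coincide with the deepest splits, so their errors follow exactly the clades FastML uses to infer indels.

On Monday, first look for --guidetree-in in the logged Clustal command and compare the two alignments for one bad replicate. Then take five affected replicates and run them inside the container with and without that option, giving FastML the true tree both times. That holds versions constant. If the deep nodes recover without it, you have the cause. Compare against the true alignment to see whether the extra residues sit in columns misaligned between the deepest clades.

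If that changes nothing, the next suspect is FastML's indel handling. Feed the first batch's alignments to the container's FastML and match the indel method, probability cutoff and joint or marginal output. Also check that the workflow collects the sequences with indels applied and preserves the rooting. Versions come last, tested with identical inputs and commands inside and outside the container.

Running FastML on the simulator's true alignment is worth doing either way. If the root is still too long, indel reconstruction is contributing independently of the aligner. Score extra residues, missing residues and substitutions separately at each node, since mean identity hid this.

If it is the guide tree, separate the two tree inputs and rerun all fifty, letting Clustal build its own. Include MAFFT L-INS-i, which is likely to do best at the root, and PRANK with the true tree, since PRANK tends to benefit from it at all depths. Choose by accuracy at your three nodes. Tell the group too, because real reconstructions from that workflow could have the same bias.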